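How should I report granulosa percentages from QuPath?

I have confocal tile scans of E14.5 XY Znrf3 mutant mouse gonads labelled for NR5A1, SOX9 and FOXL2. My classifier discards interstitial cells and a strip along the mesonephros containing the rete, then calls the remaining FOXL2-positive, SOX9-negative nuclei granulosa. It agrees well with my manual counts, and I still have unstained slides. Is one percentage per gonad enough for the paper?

Accepted answer: You and the classifier share a definition that probably overcounts. Supporting-like cells normally sit near the rete, but this mutant makes many more, and they take on ovarian expression, Foxl2 included. Their marker, Pax8, extends into the ovarian poles, well outside your discarded strip.

Run the spare slides with PAX8 added to your panel. Mesonephric tubules will show that the antibody works, but don't use their brightness as the cutoff. Use negative-control background, because the cells most easily mistaken for granulosa have the weakest Pax8 expression.

Then split FOXL2 nuclei three ways. Those with PAX8 are possible supporting-like cells, those with SOX9 but no PAX8 are mixed, and those with neither are granulosa candidates. For each pole, the centre and the restored border strip, show 100 × candidates / gonadal somatic cells beside the percentage from your original definition.

Don't present these as lower and upper limits. The panel is unvalidated, and neither PAX8 nor any other known marker sorts these cells perfectly. Keep the word "candidate" unless single-cell RNA sequencing of individual gonads, with matched XX and XY controls, supports the proportions.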